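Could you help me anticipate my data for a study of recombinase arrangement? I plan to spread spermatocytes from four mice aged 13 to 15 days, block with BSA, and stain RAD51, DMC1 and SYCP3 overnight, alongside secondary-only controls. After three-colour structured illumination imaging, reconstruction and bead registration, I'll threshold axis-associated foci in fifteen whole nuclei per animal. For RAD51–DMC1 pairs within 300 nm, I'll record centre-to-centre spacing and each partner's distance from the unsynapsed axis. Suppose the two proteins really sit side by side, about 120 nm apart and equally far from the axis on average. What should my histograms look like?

My first thought is that 120 nm is close to the lateral resolution of structured illumination. However, the proteins are in separate channels, so I only need to locate each centre, which is possible to a few tens of nanometres even when the spots overlap. Spreading also flattens the nuclei, limiting foreshortening.

Could a colour shift manufacture the spacing or put one protein nearer the axis? It would need to approach 100 nm to mimic that separation, whereas bead registration should leave roughly 10 to 30 nm. Because axes run in all directions across whole nuclei, a fixed shift moves some foci towards them and others away, mostly broadening the distributions. I could confirm this by checking that RAD51-to-DMC1 vectors have no preferred direction in the image.

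I also wonder about unrelated neighbours falling within 300 nm. They would need to rival true pairs in number to bury the peak. With a few hundred foci along hundreds of micrometres of axis, I expect a minority, mainly adding a broad background.

I would therefore expect a spacing histogram with one peak near 120 nm, a spread of roughly several tens of nanometres, few values near zero and a tail cut off at 300 nm. The two axis-distance histograms should largely overlap, with similar means and medians. The within-pair difference, RAD51 distance minus DMC1 distance, should centre on zero in each mouse, although individual pairs may differ substantially in either direction.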